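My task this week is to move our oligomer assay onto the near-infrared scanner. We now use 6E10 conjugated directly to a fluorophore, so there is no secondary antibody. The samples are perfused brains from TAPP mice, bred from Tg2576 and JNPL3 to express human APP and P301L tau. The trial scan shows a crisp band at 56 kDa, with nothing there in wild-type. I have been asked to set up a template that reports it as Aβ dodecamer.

Direct labeling removes the secondary's IgG signal, but whatever 6E10 itself binds will still glow. Mice with mutant human tau alone can show a 55 kDa 6E10 band. Tau cross-reaction is unproven, but my wild-type lane cannot exclude it because it lacks both transgenes.

So I will add age-matched JNPL3 brain, extracted identically, and confirm with a human tau antibody that it contains at least as much tau as my samples. If that lane shows the band, it cannot be human Aβ, and I will exclude the TAPP band until identified, without attempting subtraction.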